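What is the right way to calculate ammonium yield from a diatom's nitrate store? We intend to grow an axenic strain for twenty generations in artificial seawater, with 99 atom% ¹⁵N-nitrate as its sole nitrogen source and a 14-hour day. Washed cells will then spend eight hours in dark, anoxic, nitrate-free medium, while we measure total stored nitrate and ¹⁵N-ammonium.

Photosynthetic oxygen might seem a threat to the anoxia, but your cells will be in darkness. The more interesting point is that you will set a labeled product against the loss of a whole pool. That comparison understates yield whenever the pool holds older, unlabeled material, whose products go uncounted. Diatoms that are starved and briefly reloaded can have stores only half labeled, which creates a false sink.

For that to happen, though, there must be old nitrate left. Twenty doublings dilute whatever the inoculum brought about a millionfold, and all the nitrate acquired since comes from your tracer. The store therefore has the medium's enrichment.

Use the ordinary calculation. Sample replicates at the beginning and end, releasing the store by repeated freezing and thawing. Divide the rise in excess ¹⁵N-ammonium by 0.99 times the decrease in stored nitrate, and report that as your yield.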